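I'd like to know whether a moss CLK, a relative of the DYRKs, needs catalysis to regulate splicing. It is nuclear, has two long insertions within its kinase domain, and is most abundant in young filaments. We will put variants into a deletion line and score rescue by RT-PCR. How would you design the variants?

The inference involves taking away a driving force and seeing what carries on. Whenever the removal is incomplete, the outcome looks independent of something that still drives it. A detached millipede leg springs straight after bending, apparently without hydraulics, yet it probably traps enough fluid to work by pressure after all.

Your point mutation is the detachment, and leftover catalysis would be the trapped fluid. Rescue could persuade you, wrongly, that the protein is only a scaffold.

Those insertions make me cautious, because the standard β3 lysine-to-alanine change can leave a divergent DYRK with around half its activity. That mutant can also be strongly dominant negative while some feebler ones are not, so phenotype is no guide. For your CLK this is only a suspicion, which an assay would settle.

Purify lysine, catalytic-aspartate and activation-loop mutants alongside wild type and a mock. Compare equal amounts at a linear time point, ideally on a native substrate. Take a well-behaved, near-background variant into moss, and confirm that its protein level matches the wild-type construct's.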